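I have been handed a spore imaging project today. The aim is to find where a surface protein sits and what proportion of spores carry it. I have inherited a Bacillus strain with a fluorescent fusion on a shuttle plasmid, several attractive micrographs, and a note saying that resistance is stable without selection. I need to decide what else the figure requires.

I can use the plasmid for a first look at location, but the proportion needs more. Resistance tells me nothing about whether the mother cell made and attached the fusion, and many spores can stay dark at over 99% retention. I will integrate one copy at the amylase locus under native expression signals, accepting dimmer spores for labeling that should exceed 90%. That expectation rests on one species' exosporium proteins, so I will pick a few hundred spores in brightfield, score them against untagged controls, and repeat with fresh preparations.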